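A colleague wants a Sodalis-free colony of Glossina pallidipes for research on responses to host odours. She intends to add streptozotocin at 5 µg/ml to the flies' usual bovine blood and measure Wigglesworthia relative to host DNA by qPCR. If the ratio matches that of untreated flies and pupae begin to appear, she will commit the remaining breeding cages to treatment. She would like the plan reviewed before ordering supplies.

Both of her checks could pass while the females become sterile. In laboratory Glossina morsitans morsitans fed defibrinated horse blood at 26°C and 70% relative humidity, 2.5–20 µg/ml atrophies the ovaries and halts deposition after one cycle, despite normal Wigglesworthia density. In those flies, continuous feeding at 0.5 µg/ml preserves fecundity and yields Sodalis-free offspring.

Her species and blood source differ, so 0.5 µg/ml is the best starting bet and needs checking. She should give it in every meal from emergence, alongside an untreated group, and count larvae per surviving female for at least two cycles. She should screen offspring for Sodalis by qPCR and microaerophilic culture, using untreated flies as positive controls, and compare the other symbionts' densities with those of age-matched controls. Reduced fecundity or loss of those symbionts calls for a lower dose, while persistent Sodalis calls for a cautious increase that stays below 2.5 µg/ml. Intermediate doses cannot be presumed safe.

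She should drop the 5 µg/ml plan and complete the two-cycle comparison at 0.5 µg/ml before committing her breeding cages.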